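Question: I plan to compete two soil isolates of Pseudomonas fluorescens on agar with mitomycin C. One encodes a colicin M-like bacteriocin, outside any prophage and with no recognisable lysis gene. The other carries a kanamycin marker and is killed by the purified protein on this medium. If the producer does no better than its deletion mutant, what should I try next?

Best answer: Most people would suspect resistance, but killing by the purified protein rules that out.

What your plan leaves open is how the protein leaves its maker. Expression can be ample while activity is nil, simply because the product is misplaced. Macrophages rich in the channel CALHM6 release no detectable ATP through it on calcium removal, probably because it hasn't reached their surface.

Your bacteriocin might likewise remain inside and seem irrelevant. In P. syringae, inducing syringacin M gives no suppression, probably for that reason, whereas drying releases it and suppression follows regrowth.

For your species that's only a suspicion, so test it. Grow producer and mutant mixtures on filter discs for 16 hours, dry four hours at 33% humidity, and regrow unrinsed on fresh agar until hour 48. Adjust drying towards a 100-fold drop in producers. If release is limiting, only dried discs should show producer-dependent suppression, and their cell-free washes should contain more tagged bacteriocin on an immunoblot.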